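Dear student,

Two cysteines placed about 4 Å apart let a chemical crosslinker lock a protein's shape. Yet the protein can act locked without it, probably because the cysteines join each other unaided. Crosslinking then seems to accomplish little.

Marrow biologists face something similar when restoring DNA methylation with an added gene. Control cells retaining some methylating enzyme partly recover anyway, probably because culture keeps it plentiful. Neither untreated sample is really going without. I thought of both when reading your proposal.

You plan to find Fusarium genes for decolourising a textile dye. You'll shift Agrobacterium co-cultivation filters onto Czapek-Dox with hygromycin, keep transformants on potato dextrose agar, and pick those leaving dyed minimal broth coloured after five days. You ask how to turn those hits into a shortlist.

Your selection also looks like a deprivation, but deprivation reveals nothing if the sample makes up the shortfall. Where those experiments have a spontaneous bond or a resident enzyme, your filters have bacteria and untransformed hyphae, which may feed deficient transformants. Such strains would later leave the dye untouched simply by starving, and you would overcount degradation genes.

The feeding remains a hypothesis. Still, selection like yours can recover mutants that cannot grow on Czapek-Dox alone, and your screen will gather them among its hits. Please test for auxotrophy before shortlisting.

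Start with single-spore isolates on rich medium, checked for bacteria. Spot equal numbers of washed spores, well apart, on rich agar, antibiotic-free Czapek-Dox and dye medium, and compare with the parent after a week. Offer poor growers amino acids, vitamins or nucleobases, and try ammonium in place of nitrate. Shortlist those that reach normal biomass and still leave the colour behind.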